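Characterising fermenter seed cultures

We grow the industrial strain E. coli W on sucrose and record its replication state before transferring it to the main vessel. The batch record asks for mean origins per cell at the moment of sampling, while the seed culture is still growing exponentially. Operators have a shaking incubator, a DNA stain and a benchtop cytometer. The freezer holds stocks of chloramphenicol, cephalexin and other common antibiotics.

Most operators would reach for chloramphenicol, reasoning that stopping synthesis of the initiator DnaA stops initiation. However, initiation outlasts translation, and the resulting count can exceed a rifampicin count by something like a quarter.

1. Dose the sample immediately with rifampicin at 300 µg/ml and cephalexin at 36 µg/ml. The first curbs initiation sooner than chloramphenicol does, and the second holds off division.
2. Shake for about four hours, sampling until the profile is stable, so that existing forks can finish.
3. Require distinct peaks before averaging chromosome number across cells. They show completion only, since late rounds form equally distinct peaks.
4. When setting up the assay, treat a parallel portion with chloramphenicol at 200 µg/ml plus cephalexin, and calculate the ratio of the means. Evidence from different labs is mixed, and this strain may behave differently from K-12.
5. Enter the rifampicin mean in the batch record. Mark completed chloramphenicol measurements as upper bounds, because mixing the two could make a change of drug look like a change in the culture.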